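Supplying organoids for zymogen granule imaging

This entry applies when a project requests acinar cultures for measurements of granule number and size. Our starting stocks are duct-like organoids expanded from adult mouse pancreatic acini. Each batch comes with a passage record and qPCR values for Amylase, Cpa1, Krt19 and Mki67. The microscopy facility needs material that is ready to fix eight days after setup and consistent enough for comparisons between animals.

1. Choose an early passage, because recovery is incomplete and weakens with passaging.
2. Make EGF-free Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine and 1 mM nicotinamide. Add 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. Maintenance medium will not restore acinar identity.
3. Supplement the day 0 and day 2 feeds with 10 µM dexamethasone and 0.2 µM picropodophyllin to set redifferentiation in motion.
4. **Exchange all the medium on days 4 and 6, omitting both dexamethasone and picropodophyllin.** This is the decisive step. Continued dosing seems helpful, but it dampens late expression of the enzymes that fill the granules.
5. Approve batches by the increase in Amylase and Cpa1 from day 4 to day 8 in spare wells. Krt19 and Mki67 are unsuitable criteria because they also decrease in cultures left on the drugs.
6. Fix on day 8, with fresh acini as a reference, because transcripts alone do not prove that granules have formed. Four days of treatment is a working choice, so compare nearby withdrawal days if batches disappoint.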